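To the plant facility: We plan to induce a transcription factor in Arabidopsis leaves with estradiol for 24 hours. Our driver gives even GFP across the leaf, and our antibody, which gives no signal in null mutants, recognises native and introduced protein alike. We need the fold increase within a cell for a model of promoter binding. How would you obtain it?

Cross-reaction is the usual worry, but your blank null mutants dispose of it. My concern is that you want one number for many cells, whose uniformity is known only for a different protein. Whenever responsive and unresponsive parts are averaged, a big local change reads as a small general one. Bacterial geneticists meet this when two strains differ only under the gentlest gene knockdown, and averaging across all knockdown strengths nearly erases the gap.

A leaf extract averages across cells in that way. If few accumulate the factor, your model would give them too little and all the others too much. Even GFP can accompany such patchiness in fly tissue, so it is worth checking in leaves.

Alongside a blot, let us immunostain the factor in matched induced and uninduced leaves, locating every cell by a nuclear dye and keeping the brightest unsaturated. If the population shifts together, use the blot ratio, B. Otherwise, we will threshold against the controls and count the responding fraction, f, per plant. Responders average about 1 + (B − 1)/f if the others are unchanged. That assumes similar baselines and sizes, and leaf cells vary, so check it against the images before modelling the two groups separately.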